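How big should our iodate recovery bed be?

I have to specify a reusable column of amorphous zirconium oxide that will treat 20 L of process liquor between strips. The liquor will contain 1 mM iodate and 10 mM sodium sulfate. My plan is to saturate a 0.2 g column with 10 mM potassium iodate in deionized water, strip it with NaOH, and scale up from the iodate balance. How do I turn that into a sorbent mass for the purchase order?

Best answer: Load the test column with your actual liquor, at its working pH, until outlet iodate levels off at the inlet value. Pure 10 mM iodate overstates capacity for your mixture about tenfold, so you would buy far too little oxide. It also leaves 10–20% behind after stripping, whereas feeds like yours usually strip completely.

After loading, rinse with about 15 mL of deionized water and elute with 0.1 M NaOH until hardly any iodate emerges. Subtract the iodate in the effluent and rinse from the amount fed to get the amount bound. Recovery is stripped divided by bound. Verify any deficit by analyzing the solid for iodine.

To regenerate, wash, run 0.1 M HCl until the outlet pH equals the inlet pH, and rinse briefly. Do about four cycles, keeping the first apart because fresh sorbent can behave differently.

Each batch carries 20 mmol of iodate. Divide that by the later-cycle capacity in mmol/g to get the minimum mass, and order extra so that you can stop loading before breakthrough.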